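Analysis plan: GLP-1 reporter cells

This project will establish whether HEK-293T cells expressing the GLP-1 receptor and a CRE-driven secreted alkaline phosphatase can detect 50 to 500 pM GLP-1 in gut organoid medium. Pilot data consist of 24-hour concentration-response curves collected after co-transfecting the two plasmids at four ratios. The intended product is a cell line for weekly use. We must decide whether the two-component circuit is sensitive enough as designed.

The conventional analysis would judge the circuit by the EC50 at its best plasmid ratio, but transient expression can inflate that value more than a hundredfold. The suspected cause, uneven copy number among cells, persists at every ratio. Pilot curves will therefore not decide the outcome.

The primary analysis will use a pool with receptor and reporter integrated on separately marked Sleeping Beauty transposons, selected for about ten days until untransfected controls are dead. Pool, transient and receptor-free cells will receive vehicle or 1 pM to 10 µM GLP-1 in triplicate for 24 hours under matched conditions.

We will fit Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), with concentration c and Hill slope h, require both plateaus, and compare log EC50 across independent runs. The circuit passes if 50 to 500 pM gives graded responses exceeding the vehicle mean plus three standard deviations. A marginal pool will prompt clone screening, and amplification will follow only if stable cells fail.

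No conversion factor will be applied to pilot values, because the shift is not established across receptors.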